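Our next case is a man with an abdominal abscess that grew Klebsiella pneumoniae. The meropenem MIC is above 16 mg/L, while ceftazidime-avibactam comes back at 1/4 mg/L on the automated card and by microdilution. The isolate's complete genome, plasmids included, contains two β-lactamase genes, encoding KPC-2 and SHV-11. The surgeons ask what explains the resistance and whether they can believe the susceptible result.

When would we doubt such a result? We would doubt it if susceptibility were our only argument against a metallo-β-lactamase, since those enzymes can underperform at the zinc levels of test media, even in microdilution. But look at what we have here. The genome is complete, and both of its β-lactamases are serine enzymes. There is no zinc-dependent enzyme for the broth to hide. So read the profile as you normally would. KPC explains the meropenem resistance, avibactam inhibits KPC, and you tell the surgeons that the susceptible result stands.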